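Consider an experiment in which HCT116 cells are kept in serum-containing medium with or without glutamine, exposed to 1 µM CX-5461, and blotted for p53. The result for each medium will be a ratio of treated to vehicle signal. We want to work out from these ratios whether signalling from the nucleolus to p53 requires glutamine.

The expected chain is that the drug lowers pre-rRNA, uL5 and uL18 bind MDM2, and p53 accumulates. Within each medium, define P = treated p53 / vehicle p53. Failure at any link gives P ≈ 1, so P cannot locate a block.

We therefore also need R = treated pre-rRNA / vehicle pre-rRNA, from RT-qPCR. Without glutamine, 1 µM leaves both ratios near 1, despite continued uL5/uL18 synthesis. At 10 µM, R falls and P rises.

Hence measure both, and when neither departs from 1, repeat at 10 µM before judging the later links.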